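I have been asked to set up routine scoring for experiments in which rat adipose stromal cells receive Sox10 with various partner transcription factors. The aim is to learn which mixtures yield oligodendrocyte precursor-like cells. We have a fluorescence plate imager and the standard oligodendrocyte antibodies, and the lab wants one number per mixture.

Sox10 is in every mixture, and that decides my readout. On its own it makes these cells multiply and turn O4-positive without completing conversion, so O4 would credit weak mixtures. MBP, MOG, CNPase and O1 are no better, being detectable in the untreated population. Myelin-associated glycoprotein (MAG) is normally a late marker, but here it appears early and is missing from the starting cells.

My number will be 100 × MAG-positive cells with a small body and branching processes / intact nuclei, counted across whole wells. Vector-only wells will define positive staining, and Sox10-only wells will be the baseline to beat. If either shows widespread MAG, I can't rank with it. That check matters because the evidence comes from just one group.

I'll maintain expression and fix at roughly four and six weeks, since before three to four weeks even a working mixture may score nothing. I'll record colonies and the Sox10-positive share to help interpret growth effects. Any hit will need myelin protein zero and periaxin checks, as Schwann cells have MAG too.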